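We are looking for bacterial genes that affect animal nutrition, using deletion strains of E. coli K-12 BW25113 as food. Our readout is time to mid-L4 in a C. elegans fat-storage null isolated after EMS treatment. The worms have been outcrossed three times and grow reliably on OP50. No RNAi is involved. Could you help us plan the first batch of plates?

Validate your worms against an independent allele on pure parental BW25113 before screening. OP50 is a B strain, and changing to K-12 food can reveal background mutations. The copper-importer mutation in RB2355 is nearly silent on OP50 but roughly doubles development time on the K-12 strain HT115, without RNAi. The evidence is limited to one gene in one stock, so check your own combination directly.

1. Seed separate plates with OP50 and BW25113, adding empty-vector HT115 if RNAi follow-up is likely. Use bleached mutant and wild-type eggs, because a lawn with only 1% OP50 can disguise the defect. Score time to mid-L4 in three replicates of over 50 animals, allowing at least five days.
2. Run a CRISPR null made in your wild type alongside them. If it grows normally while your stock lags, suspect the background and consider using the new null.
3. If you keep the EMS allele, outcross further and recover several homozygous lines. The chance of retaining another mutation is (1 − r)^n, for recombination fraction r and n selected meioses. At 5 cM, it is still about three in four after six rounds.
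4. Test each line on the pure assay food, with siblings kept on OP50. Accept those that retain your allele and behave like the CRISPR null. Slow lines lacking the allele indicate another cause, while uniformly slow lines may reflect linkage.
5. For persistent delay, try 10 µM copper chloride as a diagnostic only. Improvement suggests copper deficiency, though other causes are possible. Identify the gene by mapping, sequencing and transgenic rescue, then pick recombinants by genotyping both loci.
6. Set your scoring window from the validated line. Compare each bacterial deletion with parental BW25113 using the same worm genotype, and repeat hits with the independent allele.

If both alleles share a delay that the fat-storage gene rescues, treat it as part of your baseline.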